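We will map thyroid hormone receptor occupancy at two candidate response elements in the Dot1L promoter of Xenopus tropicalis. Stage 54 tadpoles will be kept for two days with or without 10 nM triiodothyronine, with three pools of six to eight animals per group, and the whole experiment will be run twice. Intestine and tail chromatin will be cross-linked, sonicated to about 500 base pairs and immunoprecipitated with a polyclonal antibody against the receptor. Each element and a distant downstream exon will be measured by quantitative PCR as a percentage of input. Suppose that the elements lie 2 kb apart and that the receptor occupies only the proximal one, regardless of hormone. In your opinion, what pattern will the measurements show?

I first want to know whether anything besides the receptor could bring down promoter DNA. Beads, tube walls and unrelated antibodies in a polyclonal preparation all retain some chromatin, and formaldehyde fixes bystander proteins to it. That background should affect the exon too, however. Open promoter chromatin can be somewhat stickier, but it would need to be severalfold stickier at just one element to imitate binding. That seems unlikely, and a nonimmune antibody control would check it.

Next I consider sonication, which leaves a spread of fragment sizes. Could receptor at the proximal element drag the distal one along? With fragments around 500 base pairs, few will span 2 kb, so I expect a slight shoulder at most.

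Finally, triiodothyronine does more than occupy its receptor. It induces receptor beta, recruits coactivators and starts remodelling both tissues, which could change recovery. Percentage of input corrects for differing amounts of chromatin, and a polyclonal antibody is unlikely to lose all its epitopes on ligand binding. These effects could change the height of the peak, but should not move or erase it.

I therefore expect clear enrichment at the proximal element in both intestine and tail, with and without hormone, probably severalfold or more above the exon as a rough estimate. The distal element should sit at or just above the exon's low background in every group. The proximal signal may rise somewhat with hormone as receptor accumulates, but it will already be evident in untreated tadpoles.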